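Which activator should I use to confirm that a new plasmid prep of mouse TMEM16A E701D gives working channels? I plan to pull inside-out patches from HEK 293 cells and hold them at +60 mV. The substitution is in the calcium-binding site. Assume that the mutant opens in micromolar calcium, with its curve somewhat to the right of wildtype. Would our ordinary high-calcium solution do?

Yes, use your ordinary solution.

Calcium becomes a misleading control when a mutation impairs activation so badly that even a very high concentration opens nothing. D734R behaves that way under your recording conditions. It is silent in 10 mM calcium, and its working channels show up when 10 mM chelator-free CdCl₂ is applied to the cytoplasmic face.

Your mutant opens in micromolar calcium, which settles the choice. Whatever causes its modest shift, you can easily supply enough calcium to overcome it. Calcium is also still far more potent than cadmium on E701D, as it is on the similarly mild E698D and E650R, so switching would just give you a weaker activator.

Record a baseline in calcium-free solution at +60 mV, expose the cytoplasmic face to high calcium until the current levels off, and wash back to baseline. Run untransfected patches through the same sequence. If the current comes and goes with calcium and appears only in transfected patches, accept the prep and start your experiments.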